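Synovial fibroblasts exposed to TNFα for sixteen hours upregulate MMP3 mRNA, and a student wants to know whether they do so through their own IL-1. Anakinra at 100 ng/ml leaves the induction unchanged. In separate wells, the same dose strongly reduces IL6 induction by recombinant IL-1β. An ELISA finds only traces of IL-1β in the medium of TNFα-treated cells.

**Question 1. Do these observations exclude IL-1?**

They do not. MMP3 might saturate at far less IL-1 than IL6 does, so residual signaling could maintain it while IL6 falls steeply. Low secretion is also inconclusive, because tens of picograms per milliliter can drive a sensitive gene.

**Question 2. How should she choose the anakinra dose?**

She should choose it by measuring MMP3. She first dilutes IL-1β until MMP3 returns to baseline at sixteen hours. Effective ligand, L/(1 + B/K), must approach that range, where L is IL-1β concentration, B is anakinra concentration and K is its dissociation constant. She then titrates anakinra against a fully inducing challenge that covers plausible endogenous exposure, selecting a nontoxic dose that nearly eliminates MMP3 induction.

**Question 3. What would make a negative result convincing?**

She needs vehicle, TNFα and IL-1β, each with and without anakinra. If MMP3 induction by IL-1β disappears while induction by TNFα is unchanged, receptor independence is supported under these conditions. IL-1 knockdown provides a cross-check, although partial depletion may also leave MMP3 saturated.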